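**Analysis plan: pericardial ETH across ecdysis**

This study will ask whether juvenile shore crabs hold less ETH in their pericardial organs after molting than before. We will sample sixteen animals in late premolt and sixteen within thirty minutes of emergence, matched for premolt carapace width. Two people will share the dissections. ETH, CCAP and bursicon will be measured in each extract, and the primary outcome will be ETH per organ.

The customary analysis compares mean ETH between stages and takes stable CCAP or bursicon as evidence of equal recovery. Its flaw is that those peptides are widespread, while ETH is largely confined to the anterior and posterior bars by the branchiocardiac veins, with some on the dorsal trunk. In intermolt crabs, an incomplete organ can yield about twenty times less ETH. Loss of these regions is the leading explanation, though unproven. Because the organs are delicate and nearly transparent around the molt, a dissection difference could pass for release.

1. **Reference check.** We will remove both organs intact from five intermolt crabs. One will be extracted whole, and the other as two portions, comprising the vein regions and the remainder. We will assay all three peptides, compare the summed portions with the whole, and calculate each peptide's share in the remainder. A reference will be accepted only if it drops in step with ETH.

2. **Eligibility.** Our first remedy will be anatomical screening. Before extraction, the dissector will record whether both bars and the trunks are intact. Damaged or doubtful organs will be excluded from the stage comparison, and assay values will play no part in that choice. Exclusions will be tabulated by stage and dissector.

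3. **Evidence of release.** We will assay hemolymph from additional, finely staged crabs, and confirm by HPLC that the signal co-elutes with synthetic ETH. A rise will count as release, without attribution to a source or a fraction of the store.

4. **Reporting rule.** Whether these stores decline at ecdysis is still an open question, so we will presume no decline. If completeness is verified at both stages, we will average eligible organs within each crab and report 100 × (1 − postmolt mean ÷ premolt mean), with a confidence interval. If it is unverified at either stage, we will present recovered amounts and no depletion percentage, regardless of how stable CCAP and bursicon appear.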